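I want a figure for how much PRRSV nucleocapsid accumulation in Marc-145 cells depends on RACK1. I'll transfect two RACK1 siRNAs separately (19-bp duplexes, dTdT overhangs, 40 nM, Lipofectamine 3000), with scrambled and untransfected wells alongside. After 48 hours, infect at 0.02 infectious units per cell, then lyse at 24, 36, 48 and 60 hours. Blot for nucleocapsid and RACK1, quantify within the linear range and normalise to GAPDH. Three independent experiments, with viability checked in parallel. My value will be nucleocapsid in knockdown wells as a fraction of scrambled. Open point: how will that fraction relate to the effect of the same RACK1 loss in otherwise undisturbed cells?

A 19-bp duplex with dTdT overhangs guides RISC to its target, but is too short to activate MDA5 or PKR efficiently and lacks the blunt, triphosphorylated end that RIG-I favours. Could interferon still suppress the virus? To distort the fraction, the RACK1 duplexes would have to induce appreciably more than scrambled at the same dose. Such sequence-dependent sensing mainly involves TLR7/8 in immune cells, so it is unlikely in this kidney line, particularly for two separate sequences. General transfection stress is shared with scrambled and largely divides out.

With both siRNAs agreeing and viability intact, the fraction at each time point should therefore approximate the effect of the same RACK1 loss in undisturbed cells.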